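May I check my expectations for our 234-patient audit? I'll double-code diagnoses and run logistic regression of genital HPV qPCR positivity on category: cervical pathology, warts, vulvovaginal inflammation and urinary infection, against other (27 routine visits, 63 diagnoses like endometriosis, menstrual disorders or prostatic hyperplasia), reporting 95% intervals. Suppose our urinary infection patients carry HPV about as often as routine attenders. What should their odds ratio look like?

The obvious expectation is an odds ratio near 1, since equal prevalence means equal odds. Your comparison, though, is with all 90 "other" patients, and only 27 of them are routine attenders. So I should ask whether the remaining 63 could move the baseline enough to matter.

They would have to carry HPV at a substantially different rate. That would happen if their diagnoses were caused by HPV, but you've put cervical pathology and warts in their own categories. Endometriosis, menstrual disorders and prostatic hyperplasia aren't HPV-driven, so I'd expect roughly background carriage, with some variation from age and sex.

Let me try illustrative numbers. If routine attenders and urinary infection patients are both 30% positive, and those 63 are at 25% or 35%, the pooled reference becomes 26.5% or 33.5%. Your odds ratio would be about 1.2 or 0.85. To push it to 2, the 63 would have to be down near 12%, and those diagnoses give me no reason to expect that across the group. Sampling error is much larger than the plausible shift. With, say, 30 urinary infection patients, the 95% interval around an estimate of 1 would run from roughly 0.4 to 2.5.

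So the obvious reading holds. Expect an odds ratio in the neighbourhood of 1, with a fairly wide interval that includes 1.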